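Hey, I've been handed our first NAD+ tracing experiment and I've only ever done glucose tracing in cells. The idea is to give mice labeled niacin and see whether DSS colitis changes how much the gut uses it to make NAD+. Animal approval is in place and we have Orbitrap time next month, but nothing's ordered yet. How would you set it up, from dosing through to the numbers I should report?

I'd give a small intravenous dose of 13C6 nicotinic acid and compare early colon NAD+ labeling in DSS and control mice. Confirm that "niacin" means nicotinic acid here, since nicotinamide uses a different pathway. Order the tracer now, along with unlabeled standards and an NAD+ internal standard of distinct mass. Carbon labeling avoids deuterium loss during redox cycling.

Pilot about 1 to 2 mg/kg, collecting at 15, 60 and 180 minutes with two or three mice each. Choose the earliest time with clear labeling, because the liver converts tracer to labeled nicotinamide, which the gut also uses. Gavage is better for a dietary question, though most is absorbed before the colon, and infusion is better for true flux. Check that your approval covers the route.

For the main study, use about eight mice per group across several cages, giving 2 to 3% DSS for five days and tracing around day seven. Test your DSS lot first, as severity varies. Dose at the same time of day after a four-hour fast, since colitic mice eat less.

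Take blood, then quickly flush the colon with cold saline and freeze it in liquid nitrogen, keeping an adjacent piece for histology. Collect small intestine and liver too. Extract about 20 mg in cold 40:40:20 acetonitrile, methanol and water with 0.1 M formic acid, then neutralize with ammonium bicarbonate. Run randomized samples that day by HILIC in positive mode, following NAD+ at m/z 664.116 and its M+6 form at 670.137, plus nicotinic acid, nicotinamide and NAAD. Labeled NAAD is your best evidence of direct use.

Report total and labeled NAD+ per mg of tissue, the labeled fraction corrected for natural abundance, and plasma concentrations and enrichments of both precursors, alongside weight loss, colon length and histology. You need amounts as well as fractions because colitis can shrink the pool and replace epithelium with immune cells. Call the result incorporation, since one time point after a bolus doesn't establish flux.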